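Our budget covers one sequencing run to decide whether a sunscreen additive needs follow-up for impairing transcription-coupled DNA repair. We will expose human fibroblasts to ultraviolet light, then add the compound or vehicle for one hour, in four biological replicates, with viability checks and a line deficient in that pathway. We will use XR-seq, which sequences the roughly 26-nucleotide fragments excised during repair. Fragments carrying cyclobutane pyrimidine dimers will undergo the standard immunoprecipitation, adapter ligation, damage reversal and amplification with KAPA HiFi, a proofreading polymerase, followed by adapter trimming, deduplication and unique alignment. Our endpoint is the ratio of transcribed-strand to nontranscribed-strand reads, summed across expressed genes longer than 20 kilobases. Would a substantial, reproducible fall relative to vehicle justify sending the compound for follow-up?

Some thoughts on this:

A sunscreen additive could change repair signals just by absorbing ultraviolet light and reducing the number of lesions. You add it after irradiation, however, and direct dimer formation is essentially instantaneous, so both groups start with the same damage. Shielding cannot explain a difference.

Library bias deserves a thought because proofreading polymerases stall at pyrimidine dimers, and the two strands of a gene differ in thymine content. Your damage reversal removes the block before amplification, while any remaining sequence preferences apply to the same genes in both groups. Likewise, fragments of 26 nucleotides are long enough to align uniquely across most genic sequence, and ambiguous regions drop out on both strands. Deduplication could compress the ratio if sites were saturated, but reads spread over hundreds of megabases make that unlikely.

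The excised fragments are also degraded, so their abundance reflects both production and loss. A compound that altered their lifetime or recovery would change total reads, but a factor shared by both strands cancels in your ratio. At one hour, global repair of these dimers is still slow and transcription-coupled repair is prominent, so there should be ample asymmetry to lose. Your deficient line shows what complete loss looks like, and the viability checks cover gross toxicity.

Finally, the ratio could fall without the compound touching a coupling factor. Faster global repair would raise the denominator, but halving the ratio that way would require more than doubling global repair within the hour, which is a much less likely action for an additive. Suppressed transcription would also lower it, but fewer polymerases reaching lesions really does mean less transcription-coupled repair. Distinguishing such mechanisms is the purpose of follow-up, and your run only has to decide whether that work is warranted.

Yes, a substantial fall that holds across your four replicates would justify sending the compound on. I am confident that the design supports that decision, so go ahead as planned.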